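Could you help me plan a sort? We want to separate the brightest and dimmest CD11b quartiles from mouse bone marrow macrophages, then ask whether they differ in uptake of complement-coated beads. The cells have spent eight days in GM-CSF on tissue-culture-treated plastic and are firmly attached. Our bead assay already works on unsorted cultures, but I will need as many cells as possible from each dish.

Get your yield by scraping. Prolonged warm Accutase reduces CD11b staining, so your dim quartile could include cells that were bright before harvest, confusing the uptake comparison.

Apply Accutase at room temperature and stop at ten minutes, even with plenty still attached. Move released cells into cold medium containing 10% serum, scrape the rest gently into cold PBS, and sort live cells from the combined suspension.

The evidence is slim, so first check your antibody's signal against a sister dish given EDTA on ice for 15 minutes and then scraped.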